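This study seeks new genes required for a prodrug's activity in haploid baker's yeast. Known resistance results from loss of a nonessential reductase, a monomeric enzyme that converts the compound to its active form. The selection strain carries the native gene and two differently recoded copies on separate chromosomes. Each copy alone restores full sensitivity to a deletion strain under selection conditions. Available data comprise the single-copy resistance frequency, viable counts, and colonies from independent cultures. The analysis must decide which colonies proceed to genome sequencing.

Added copies can fail to mask resistance when a drug activates an oligomer, since misassembling subunits from one highly expressed locus can inactivate the products of the others. This reductase is monomeric, so that route is absent. Unequal expression is also no obstacle, because any intact copy suffices during exposure.

We will therefore use the standard calculation. Expected reductase-deficient colonies equal N × f³, where N is the number of cells plated and f is the single-copy loss frequency. As this is negligible, all independent colonies that retest as resistant will proceed directly to genome sequencing, and genes mutated repeatedly will receive priority.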